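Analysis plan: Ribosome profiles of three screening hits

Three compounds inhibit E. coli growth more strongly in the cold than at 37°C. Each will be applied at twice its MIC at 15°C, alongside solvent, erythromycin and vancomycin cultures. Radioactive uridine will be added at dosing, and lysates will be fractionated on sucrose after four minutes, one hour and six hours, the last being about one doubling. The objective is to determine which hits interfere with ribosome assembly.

An extra peak will not by itself qualify a hit. Despite targeting the cell wall, vancomycin may yield a roughly 40S species by six hours, overlapping authentic large-subunit intermediates. This effect is sparsely documented and tentatively attributed to lysis, so that control will be examined at every harvest. If it develops a peak, comparisons will use earlier harvests.

A species will be scored as a precursor when it appears early, contains assembly factors by mass spectrometry, and transfers label to mature ribosomes after drug removal and an unlabeled chase. Species arising only at six hours will be reported as possible damage.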